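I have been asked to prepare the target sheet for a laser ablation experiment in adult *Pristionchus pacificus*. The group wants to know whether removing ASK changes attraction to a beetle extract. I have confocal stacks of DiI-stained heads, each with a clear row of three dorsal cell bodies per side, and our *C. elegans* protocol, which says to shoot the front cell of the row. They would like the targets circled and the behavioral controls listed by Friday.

The protocol picks its target by rank in a stained row, and it was written for another species. In *C. elegans*, that row reads ASK, ADL, ASI from the front. In *P. pacificus*, the putative ADF fills and ASI does not, so an equally tidy row most likely reads ADF, ASK, ADL. Shooting the front cell would leave ASK alive, and no behavioral control would expose the error.

I need to settle the names before circling anything.

1. I will trace the axons to find ADL. It alone skips the amphid commissure, enters the nerve ring from the side and branches dorsally and ventrally. I expect it at the back of the row. It has a single cilium here, so searching for the paired cilia of *C. elegans* ADL would mislead me.
2. I will request DiO and DiI staining in the same pilot animals. DiO should fill only ADL and the more ventral ASJ. The cell immediately ahead of ADL is my ASK candidate.
3. I will check that candidate with *Ppa-odr-3*, which labels ASK and the putative AWA. AWA takes up no dye. The front cell should instead express *Ppa-odr-7*, as does the more ventral AWC.
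4. I will inspect the endings last. ASK should have one cilium. The front cell should have two on a bulbous base, roughly 14 µm behind the nose, a distance I will calibrate on our stacks. I will ignore channel position and sheath entry order, which can differ between sides.

If these agree, the sheet will specify the middle cell on both sides, with stained, mock-operated animals as controls. Animals with an unreadable row will be set aside before surgery. I will write "putative ASK," because the homology rests on anatomy, and the cell's role in attraction is still ours to test.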